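Can a real binding site fail the test for being real? Researchers tag drug pockets with a light-activated analogue, accepting those where excess drug prevents tagging. For weak, oily drugs, a true pocket may be tagged anyway, possibly because the analogue holds on more tightly. When a single test has the final word, the true cases it handles badly drop out of every later analysis.

**Exercise**

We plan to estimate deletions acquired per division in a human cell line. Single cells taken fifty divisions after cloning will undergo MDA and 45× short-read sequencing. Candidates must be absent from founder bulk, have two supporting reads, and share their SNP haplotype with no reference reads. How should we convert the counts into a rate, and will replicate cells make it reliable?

**Solution**

The haplotype condition gives one test the final word. A deletion accompanied by a stray reference read is the counterpart of the unprotected pocket, and is removed before counting begins. This loss pulls the rate downward, making the line seem more stable. Replicates share the filter, so they cannot average it away.

The stray reads arise when true deletion reads are mismapped or mis-clipped, and banning them removes about 30% of real deletions. Repair the calling before calculating anything. Accept one non-supporting read on the deletion haplotype, and no supporting reads on the other.

For each cell, divide the number of candidates with c supporting reads by the number of positions with c phaseable reads. Fit this to k1 + k2·exp(−k3(c−2)), where the second term represents artifacts. Retain calls from the lowest threshold giving an estimated artifact share below 0.1, and drop cells whose fit fails or does not decay. Finally, scale k1 to the genome and divide by fifty.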